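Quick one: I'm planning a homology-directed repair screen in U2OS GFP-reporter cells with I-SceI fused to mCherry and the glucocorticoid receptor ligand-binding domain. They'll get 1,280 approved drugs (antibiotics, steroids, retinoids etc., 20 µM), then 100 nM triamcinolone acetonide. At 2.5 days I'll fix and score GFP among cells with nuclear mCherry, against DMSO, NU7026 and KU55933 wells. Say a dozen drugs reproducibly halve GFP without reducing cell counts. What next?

On its face, you have a dozen candidate repair inhibitors. The drop is reproducible, cell numbers hold, and you scored only cells with nuclear nuclease.

But GFP also depends on how much cutting happened, and your nuclease is switched by a steroid receptor domain. Library steroids will be in 200-fold excess over triamcinolone, so even modest binders could compete and delay or weaken nuclear entry. Your mCherry gate excludes completely blocked cells, but a cell with less nuclear enzyme, or enzyme that arrived late, can still pass at 2.5 days. Fewer cuts would then halve GFP with repair intact. NU7026 and KU55933 show that the reporter responds to repair changes, but cannot expose this.

So for now these are reporter hits, and any steroids among them are especially suspect. Check nuclear mCherry intensity in your images, then retest all twelve with I-SceI lacking the receptor domain, without triamcinolone, normalising to nuclease expression. Take forward those that still lower GFP into dose-response, cell-cycle and RAD51 focus assays.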